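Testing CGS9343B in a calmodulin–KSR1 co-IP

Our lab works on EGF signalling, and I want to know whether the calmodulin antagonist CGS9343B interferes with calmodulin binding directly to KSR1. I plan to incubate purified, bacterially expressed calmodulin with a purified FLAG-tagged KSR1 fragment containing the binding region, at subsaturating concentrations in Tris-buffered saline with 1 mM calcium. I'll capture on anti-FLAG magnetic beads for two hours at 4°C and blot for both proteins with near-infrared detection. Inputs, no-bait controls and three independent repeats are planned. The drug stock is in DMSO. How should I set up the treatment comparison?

The useful starting point is how much drug you need relative to everything else in the tube. CGS9343B acts on calmodulin in the low micromolar range, so a few tens of micromolar should occupy most of it. If your subsaturating conditions put calmodulin at or below about 1 µM, binding will barely deplete the free drug. Those conditions also favour seeing competition, since a fall in available calmodulin will translate into less complex.

Could the compound reduce recovery by disturbing the buffer? It is usually supplied as the maleate salt, but 50 µM of a weak chelator cannot meaningfully deplete 1 mM calcium or shift the pH of ordinary TBS. Losing drug during the washes is not much of a worry either. Unbound calmodulin leaves with it, so very little remains to rebind. An effect on FLAG capture would show in the KSR1 blot you already plan, and your no-bait controls cover calmodulin sticking to the beads.

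That leaves the solvent. A 10 mM stock diluted to 50 µM gives 0.5% DMSO, or about 70 mM. Both proteins and the antibody should tolerate that, but it arrives with the drug, so the reference tube needs the same amount for any difference to be attributable to CGS9343B.

I would compare 0, 2, 10 and 50 µM drug, all at 0.5% final DMSO, using the same protein preparations within each repeat. Give calmodulin about twenty minutes with drug or vehicle in your calcium buffer, add the KSR1 fragment, then capture as planned and wash every tube identically in that buffer. Divide the background-corrected calmodulin signal by recovered KSR1 and express it relative to that repeat's vehicle lane. A dose-dependent fall with steady bait recovery would mean the drug interferes with direct binding to this fragment. I am confident that this ordinary vehicle-matched comparison is all your question needs.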